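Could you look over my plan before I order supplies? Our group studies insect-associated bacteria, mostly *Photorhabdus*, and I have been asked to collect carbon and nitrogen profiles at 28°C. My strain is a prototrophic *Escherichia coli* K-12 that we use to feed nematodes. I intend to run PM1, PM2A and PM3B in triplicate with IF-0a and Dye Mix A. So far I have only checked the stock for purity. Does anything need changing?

Your plan is fine as it stands. I would change it for your group's *Photorhabdus*, since IF-0a is reported to inhibit those bacteria and the tested strains failed to use inorganic nitrogen. They call for ammonium-free M9, supplemented with a little Casamino Acids on carbon plates or mannose on nitrogen plates. You are profiling *E. coli* K-12, however, which is routinely assayed in IF-0a and readily assimilates ammonium.

1. Grow fresh colonies and prepare the inoculum in IF-0a with dye, at the density in the manufacturer's *E. coli* instructions.
2. Inoculate PM1 and PM2A without added amino acids. Your strain does not need them, and they could increase background color.
3. Add the usual succinate and ferric citrate supplement for PM3B. The ammonia well is a suitable positive control.
4. Dispense 100 µL per well and follow the plates for 48 hours, expecting slower color development at 28°C than at 37°C.
5. Report respiration wherever the replicates consistently rise above the negative control.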